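This method is for counting inclusions and associated cell death in fibril-seeded mice expressing GFP-tagged alpha-synuclein. The usual approach requires every inclusion to stain for phosphoserine-129 synuclein (pS129). In cortex strongly overexpressing A53T synuclein-GFP, however, a small subset of GFP inclusions can lack pS129, often in cells with shrunken, pyknotic nuclei. Requiring pS129 may therefore undercount death.

If a fraction q of inclusion-bearing cells lacks pS129, and pyknosis rates are a among negatives and b among positives, the requirement lowers the pyknotic fraction by q(a − b). A small subset matters most when pyknosis is otherwise rare.

Why missing pS129 accompanies pyknosis is unknown. The negative objects could be true aggregates that lost or never gained the phosphate. They could instead be engulfed debris or non-fibrillar GFP condensed in shrinking cells, in which case counting by GFP alone would overestimate inclusion-associated death.

To check, call inclusions by their intense, compact GFP signal while blind to pS129, setting thresholds on unseeded transgenic controls. Then score pS129 and DAPI nuclear shape, and compare each mouse's pyknotic fraction with and without the pS129 requirement. Test the negatives with an amyloid dye spectrally separate from DAPI and GFP, and look at whether they lie inside microglia or other engulfing cells.

If the negatives bind the dye, are not engulfed and raise the estimate, the first thing to try is defining inclusions by GFP morphology and recording pS129 as a separate property.

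Identify the host cells too, for example with NeuN for neurons, GFAP for astrocytes and Iba1 for microglia. After cortical seeding in these mice, about half of inclusions are neuronal before 50 days, whereas about 90% are astrocytic afterwards. Median survival after inclusion formation is about a week for neurons and over 80 days for non-neuronal cells, which are probably mostly astrocytes. Fixed sections miss cells already cleared, so a low pooled pyknotic fraction can hide heavy neuronal loss.

These patterns apply to cortex seeded directly with wild-type mouse fibrils, in a line expressing roughly 24 times the human synuclein level. With lower expression of wild-type synuclein-GFP, inclusion-bearing cells have a median survival of about six months. In other lines or regions, record pS129 and cell type separately as a cheap precaution, and run the check before rescoring a whole study. In untagged models, add a phosphorylation-independent synuclein antibody.

Requiring pS129 is appropriate when phosphorylated pathology is your endpoint or the two estimates agree. By default, report both estimates by cell type and time since injection, and list unconfirmed pS129-negative objects separately.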